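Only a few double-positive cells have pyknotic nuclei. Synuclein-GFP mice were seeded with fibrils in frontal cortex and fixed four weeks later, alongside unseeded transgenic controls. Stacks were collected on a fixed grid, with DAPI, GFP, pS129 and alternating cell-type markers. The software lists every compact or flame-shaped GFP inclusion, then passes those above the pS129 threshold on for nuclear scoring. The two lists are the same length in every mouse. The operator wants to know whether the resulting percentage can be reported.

A double-positive rule undercounts death when it rejects GFP inclusions that lack pS129, because those often accompany pyknotic nuclei. Here the lists are the same length, so the rule rejected nothing. The double-positive cells are the entire GFP-defined population, and the usual calculation is correct. Complete it as follows.

1. Retain the existing stacks and object calls. Record the acquisition settings and the size and brightness thresholds, with the routine check that diffuse cell bodies and presynaptic puncta in unseeded controls are rejected.
2. Pair each somatic inclusion with its nucleus in three dimensions. Count a cell once even if it contains several deposits.
3. Grade nuclei from DAPI with sample identities concealed, calling those that are shrunken and intensely condensed pyknotic.
4. Record NeuN, GFAP or Iba1 labelling independently of the nuclear grade. Leave cells with no identifying marker in the total.
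5. Divide pyknotic double-positive cells by all double-positive cells in each mouse. Give the overall percentage and the values for each cell type, using animals as the replicates.
6. Include the ordinary staining controls. Anti-GFP in a second channel checks for autofluorescence, ubiquitin supports aggregation, and TUNEL or cleaved caspase-3 supports reading pyknosis as death.
7. State in the methods that all detected GFP inclusions were pS129-positive.

No correction or recount is needed. A small percentage is plausible because fixed tissue captures only cells that are pyknotic at the moment of perfusion, and cells already cleared leave no nucleus to grade. Report the figure as the proportion of inclusion-bearing cells that were pyknotic at four weeks.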